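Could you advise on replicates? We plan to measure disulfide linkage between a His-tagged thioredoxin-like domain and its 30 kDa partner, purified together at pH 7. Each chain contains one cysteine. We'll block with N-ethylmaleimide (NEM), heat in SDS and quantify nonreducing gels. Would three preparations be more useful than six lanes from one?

Replicates help only if the bond survives processing, and anything left reactive can keep changing a sample, much as neutrophils go on dying in refrigerated cattle blood.

Here that would take a spare thiol beside the bond. Protein disulfide isomerase has one, its resolving cysteine, which apparently hides from NEM and breaks the link during unfolding. Its gels therefore give only a lower bound, however well they agree. But your chains have one cysteine apiece, so a linked pair has none left to attack with.

Go ahead with three independent preparations. Use 20 mM NEM for 10 minutes at room temperature, load reduced and nonreduced samples equally, and report the mean linked fraction with its spread.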